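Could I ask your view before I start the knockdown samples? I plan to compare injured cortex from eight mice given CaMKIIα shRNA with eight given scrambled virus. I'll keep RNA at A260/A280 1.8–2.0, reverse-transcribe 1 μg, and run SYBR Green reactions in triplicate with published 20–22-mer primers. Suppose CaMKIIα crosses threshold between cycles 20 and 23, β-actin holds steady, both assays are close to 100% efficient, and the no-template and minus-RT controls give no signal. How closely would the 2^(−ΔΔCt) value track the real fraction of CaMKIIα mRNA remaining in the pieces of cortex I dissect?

The first thing I'd weigh is whether anything besides CaMKIIα could contribute enough fluorescence, since SYBR Green reports any double-stranded DNA. Your target crosses at cycles 20–23, which suggests very roughly ten thousand to a few hundred thousand starting copies. Primer-dimers usually emerge after cycle 30, and even one crossing at 33 would be about a thousandfold behind your weakest sample. Your blank no-template controls put them further back still, and the minus-RT controls exclude meaningful genomic DNA. An off-target cDNA, such as another CaMKII isoform, would escape both controls, but it would need to amplify within about three cycles of the target to add a tenth to the signal. That is unlikely with isoform-specific primers against such an abundant cortical transcript, and a single melt peak and a band of the right size would be reassurance enough.

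I also looked for something that might run out or compress the range. One microgram of RNA is within the capacity of ordinary reverse-transcription kits, and threshold is crossed while primers and nucleotides are still in excess. Small efficiency errors have little room to accumulate over a difference of three cycles or less. For example, at 95% efficiency, a two-cycle shift would be read as 25% remaining when the truth was about 26%. With β-actin steady, normalisation adds little bias.

Your 2^(−ΔΔCt) value should therefore track the real fraction closely, with a technical uncertainty of roughly 0.2–0.3 cycles, or about 15–20% of the value, for an individual sample and less for the group mean. A ΔΔCt of one means about half remains, and two means about a quarter. This is the average across the dissected piece, including untransduced cells, relative to injured scrambled controls, which is the quantity you asked about. I would go ahead as planned.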